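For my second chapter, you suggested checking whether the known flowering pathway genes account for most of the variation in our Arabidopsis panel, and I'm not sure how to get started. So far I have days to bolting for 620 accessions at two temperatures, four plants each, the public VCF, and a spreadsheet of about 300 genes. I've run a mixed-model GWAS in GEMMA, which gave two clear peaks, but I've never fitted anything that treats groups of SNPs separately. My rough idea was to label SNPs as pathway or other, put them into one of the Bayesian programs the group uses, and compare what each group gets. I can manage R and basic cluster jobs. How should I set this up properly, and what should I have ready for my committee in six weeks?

Your idea is sound, but I'd make the main analysis a REML model with two relationship matrices, pathway and background. It estimates the variance share directly and is fast enough to repeat on random gene sets, which you need because population structure lets almost any SNP set explain flowering time.

- In week one, calculate accession means separately for each temperature, adjusting for tray or block, and estimate heritability from the replicates. Decide how to handle plants that never bolted, since dropping them removes the latest genotypes. Freeze the gene list now, without adding genes because of your peaks.
- In week two, filter to biallelic SNPs with minor allele frequency above 0.05 and missingness below 10%. Skip Hardy-Weinberg filtering, as these are inbred. Use TAIR10 coordinates and bedtools to label SNPs within 2 kb of your genes.
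- In week three, build both matrices in GCTA and fit them together using --reml and --mgrm. Divide pathway variance by the sum of both genetic components. Check sensitivity to 10 kb flanks and to including five principal components.
- In week four, run an array job with at least 200 random gene sets matched for gene and SNP count.
- In week five, refit with your two lead SNPs as covariates to see whether the rest of the pathway contributes. If time allows, run BayesRC with the same labels, since it handles large effects better. Small effects in its much larger background class may be real, or pathway signal credited to linked SNPs. How much leaks this way in Arabidopsis is uncertain, so before comparing the groups, simulate a few traits on your genotypes at your heritability with only pathway SNPs causal, and see what the background still gets.

Keep week six for writing. Bring the phenotype distributions, heritabilities, Manhattan plots, and one main figure showing the pathway share and its uncertainty against the random sets at each temperature.

Expect wide intervals with 620 accessions. You may show enrichment without settling whether the share exceeds half, and that is still a good committee result. Also, FRI has several independent loss-of-function alleles, including deletions that SNPs tag poorly, so try published FRI functional status as a covariate before concluding that the pathway explains little.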